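Tetramers are probes meant to count the T cells that recognise one antigen. In tumours, after vaccination against a self antigen, they can find fewer cells than a functional assay does, probably because impaired cells have too few or too weak receptors to hold the probe.

My other reading was on axons deprived of growth factor. A stabilising drug keeps their spectrin scaffold orderly in most places but, for unknown reasons, empties some stretches of it. Scoring only stained stretches flatters the drug. In both cases, badly affected material escapes the tally.

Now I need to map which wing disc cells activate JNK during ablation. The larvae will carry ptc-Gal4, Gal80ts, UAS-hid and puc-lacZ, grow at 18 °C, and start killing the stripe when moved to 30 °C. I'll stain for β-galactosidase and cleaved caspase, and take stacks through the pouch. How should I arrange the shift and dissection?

I too am relying on damaged cells to display a label, and any that can't will pass for nonresponders. My dying cells correspond to the impaired T cells and empty stretches, and puc-lacZ to the missing stain. It is depleted late in apoptosis, probably by death itself, so I could wrongly assign JNK activity to survivors alone. A second stain can find the blank cells, but can't tell me what they once expressed.

That leaves timing. A 16 h pulse plus recovery largely loses the signal in dying cells. This reporter also lags caspase by hours, so dissecting straight after a short pulse shows little induction. I'll start with 6 h at 30 °C and 6 h at 18 °C, which reveals both populations, alongside identically shifted discs lacking hid. If death is extensive and only survivors stain, I'll shorten the pulse.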